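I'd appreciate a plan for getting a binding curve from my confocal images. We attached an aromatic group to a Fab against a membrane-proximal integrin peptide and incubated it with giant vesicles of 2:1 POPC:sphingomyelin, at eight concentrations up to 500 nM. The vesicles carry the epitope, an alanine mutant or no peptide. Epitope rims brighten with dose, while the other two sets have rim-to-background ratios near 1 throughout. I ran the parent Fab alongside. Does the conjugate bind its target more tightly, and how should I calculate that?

Rim fluorescence counts all the protein at a membrane, whether the epitope or the lipid holds it there. Aromatic conjugates can bind bare bilayers directly, especially those rich in cholesterol or phosphatidylethanolamine, and such vesicles need a few mol% of PEG-lipid to show cell-like specificity. Yours contain only POPC and sphingomyelin, and the peptide-free set stays at background across your doses. You can analyze the images you have in the usual way.

1. Select at least 20 intact, unilamellar vesicles per condition, without choosing by Fab brightness. Use images taken with matching settings and no saturated pixels.

2. Measure the equatorial rim and the nearby solution for each vesicle. Their ratio is useful for checking controls, but use background-corrected rim intensity for the curve, because the solution itself brightens as you add labeled Fab.

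3. Confirm that binding had reached equilibrium by checking that a low concentration gives the same signal after a longer incubation.

4. Fit each Fab separately to I = Imax × C / (Kd + C), where I is corrected intensity and C is free Fab concentration. Added concentration will do for C if the vesicles capture only a small fraction of the protein.

5. Check that each curve approaches a plateau. If one does not, extend the range, with matching peptide-free controls, or report only a lower bound on its Kd.

6. Repeat with independent vesicle preparations, and calculate uncertainty across those preparations.

7. Divide the parent's apparent Kd by the conjugate's. A ratio reliably above 1 means that the conjugate binds more tightly. Correct for dye labeling efficiency if you also compare plateau heights.

Report the result as apparent affinity for the epitope in this lipid mixture, and show the mutant and peptide-free data as your evidence of specificity.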